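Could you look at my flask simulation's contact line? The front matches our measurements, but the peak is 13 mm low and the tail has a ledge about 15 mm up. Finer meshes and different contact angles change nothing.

My best bet is a kink at the join between the rounded heel and the conical wall. In a typical 250 mL flask that lies roughly 15 mm up, right where your ledge is. A quarter circle topped by a cone leaves a corner that real glass lacks. Even with the wall less than a millimetre out, this can lower the peak by as much as you see and put a ledge in the tail, probably by disturbing the liquid flowing across it. Refining the mesh only reproduces the same wrong shape more faithfully.

The quickest check is to plot wall radius and slope against height from the meshed surface, and overlay the profile on a photograph of the flask taken from a distance. Look for a jump in slope, a step or coarse STL facets at the ledge height. If you have another speed or fill already run, a ledge that stays at 15 mm points strongly to the wall.

To fix it, redraw the inside with the heel tangent to both base and cone. With maximum inner radius R, heel radius r and cone angle α from vertical, continue the arc through 90° + α, joining the cone at height r(1 + sin α) and radius R − r(1 − cos α). A silicone cast or CT scan can supply the dimensions. Export a finely tessellated surface, make sure the mesher is not snapping to a feature edge at the join, and rerun one condition on your coarser mesh. The effect's size at your speed and fill is uncertain, so this rerun is the test.

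If the wall is already smooth and accurate, I would check these next:

- The extracted line may be switching between bulk liquid and wall film. Take the alpha = 0.5 contour at several distances from the wall, say 0.1, 0.5 and 1 mm. If the ledge vanishes or the peak shifts a lot, use the thickness that best represents what your measurement detects, and keep it for all conditions.
- A mesh transition may have stayed at 15 mm through every refinement. Look for collapsed wall layers or the edge of a refinement region, and carry uniform layers above the measured peak.

If the ledge goes but the peak stays more than about 3 mm low, verify the orbit radius and liquid volume, and check that the measured peak is not just the top of the wetted band.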